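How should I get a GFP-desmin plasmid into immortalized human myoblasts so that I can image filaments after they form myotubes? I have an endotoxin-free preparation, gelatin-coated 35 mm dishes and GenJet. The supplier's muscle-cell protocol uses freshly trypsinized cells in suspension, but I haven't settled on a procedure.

Best answer: The usual concern is endotoxin in the DNA, which your preparation already addresses.

Think instead about giving cells something foreign while they're freshly injured, when they may tolerate it badly. Newly fragmented mouse gut organoids are harmed, for unknown reasons, by an interferon gamma dose they withstand after resting.

Trypsinization followed by polymer could be a similar pairing. In mouse C2C12 cells, the suspension method impairs fusion and expression. That's only a suspicion for your line, but you might wrongly blame desmin.

I'd transfect attached cells at around 95% confluence, just covered with 200 µL serum-free DMEM. Add 2 µg DNA and 8 µL GenJet, precomplexed in another 200 µL. Wait 20 minutes, top up with 2 mL growth medium, and start differentiation 3.5 hours later. On the first run, compare fusion with suspension-transfected and untransfected dishes to see whether the advice carries over.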